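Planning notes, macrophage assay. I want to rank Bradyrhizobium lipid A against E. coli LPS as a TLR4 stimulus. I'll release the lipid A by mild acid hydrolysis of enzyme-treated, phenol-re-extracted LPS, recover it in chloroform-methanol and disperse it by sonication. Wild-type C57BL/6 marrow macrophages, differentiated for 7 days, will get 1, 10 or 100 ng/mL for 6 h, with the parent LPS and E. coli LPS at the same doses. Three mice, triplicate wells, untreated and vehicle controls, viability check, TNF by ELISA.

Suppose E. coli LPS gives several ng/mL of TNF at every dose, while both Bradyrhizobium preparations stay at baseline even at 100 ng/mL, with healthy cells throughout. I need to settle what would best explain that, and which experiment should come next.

A false negative could arise at a step the controls cannot see: hydrolysis might damage the lipid A, or poor dispersion might keep it from the cells. However, the parent LPS bypasses hydrolysis and solvent recovery and is equally silent. Its greater mass per molecule, or modest losses, could explain a severalfold difference, but hardly a gap exceeding a hundredfold.

Lipopeptide contamination acting through TLR2 is another concern with such preparations, but it would add TNF. With both at baseline, there is no response to misattribute.

The best explanation is that Bradyrhizobium lipid A is intrinsically a very weak or inactive agonist of mouse TLR4–MD-2. Its very-long-chain acyl groups and unusual, phosphate-free backbone plausibly prevent productive receptor dimerization. It ranks at least roughly a hundredfold below E. coli LPS by mass for TNF induction.

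The next experiment should test whether it binds without signalling. Macrophages should be pretreated with each preparation, up to about 1–10 µg/mL, then challenged with a titrated, submaximal E. coli LPS dose, with each preparation also tested alone. Suppression that extra LPS overcomes, while a TLR2 agonist response is spared, would support competitive antagonism. No suppression would favour poor receptor engagement.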